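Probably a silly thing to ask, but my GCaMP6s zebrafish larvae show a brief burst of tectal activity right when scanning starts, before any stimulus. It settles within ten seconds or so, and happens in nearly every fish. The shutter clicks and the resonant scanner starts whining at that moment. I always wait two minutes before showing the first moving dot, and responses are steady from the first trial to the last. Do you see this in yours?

What you describe is a common response to scan onset, and nothing sounds wrong. Larvae can hear the shutter and scanner and may also see the excitation light, so the tectum responds briefly and then adapts. The slow decay of GCaMP6s makes the burst look longer than the firing underneath it.

Your two minute wait is ample, and steady responses from first trial to last are good evidence that nothing carries over. Just leave the first 30 seconds out of your baseline fluorescence estimate and any analysis of spontaneous activity. Keep scanning continuously between trials where you can, and allow the same settling time if you stop and restart for a new plane. Otherwise, carry on as you are.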